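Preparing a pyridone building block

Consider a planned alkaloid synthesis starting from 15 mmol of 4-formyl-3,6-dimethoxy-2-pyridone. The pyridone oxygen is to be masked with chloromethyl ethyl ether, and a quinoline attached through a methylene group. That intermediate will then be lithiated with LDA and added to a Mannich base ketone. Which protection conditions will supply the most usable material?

The customary choice, silver carbonate in benzene, alkylates this pyridone exclusively on nitrogen with this reagent, and the N-protected intermediate fails in the ketone addition. Diisopropylethylamine in DMF, without silver, favours oxygen by about four to one.

Dissolve the 15 mmol in 50 mL of DMF. In a fume hood, add 30 mmol of the amine, followed by 45 mmol of chloromethyl ethyl ether, treating it as a volatile carcinogen. After three hours at room temperature, work up and chromatograph on silica with 9:1 hexanes/ethyl acetate. Expect about 70% of the O-ether, and advance that isomer alone.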